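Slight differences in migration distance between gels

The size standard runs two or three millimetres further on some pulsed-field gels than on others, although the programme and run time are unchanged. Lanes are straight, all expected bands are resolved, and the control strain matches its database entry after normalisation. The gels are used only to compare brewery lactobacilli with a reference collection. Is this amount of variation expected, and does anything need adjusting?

Yes, two or three millimetres between gels is normal, and nothing needs adjusting. Small differences in buffer temperature, buffer depth and strength, and agarose concentration or thickness all change migration slightly. Normalisation exists to remove that variation, and your control matching its database entry shows it is doing so.

Carry on comparing normalised patterns with the reference collection, using your existing tolerance, commonly about 1 to 1.5%. Keep the standard in both outer lanes and every five or six lanes between, with the control strain on each gel. If a match is ever borderline, running the two isolates side by side is the quickest way to settle it.

It would only be worth investigating if the control stopped matching, the smallest bands ran off, or the distance drifted steadily in one direction. In that case, start with fresh buffer and check that it is actually at the set temperature, usually 14 °C. Noting the starting current for each run gives a handy early warning of a wrongly made batch of buffer.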